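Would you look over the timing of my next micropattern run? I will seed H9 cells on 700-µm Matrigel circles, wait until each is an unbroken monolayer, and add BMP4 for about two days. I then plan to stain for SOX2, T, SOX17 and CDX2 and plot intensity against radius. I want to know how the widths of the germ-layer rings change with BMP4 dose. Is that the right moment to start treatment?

Your readout is a set of flat rings induced by BMP4, and nothing in it requires a protrusion. Confluent colonies are the normal starting point for that assay. Filled islands become a problem when the goal is a central protrusion under SB431542 and CHIR99021, where aggregate-seeded H9 colonies on 350-µm circles mostly dome instead. That gives you no reason to start early.

Seed all dose groups from one suspension, and check that the circles have filled evenly before treatment. Keep starting density and the time since plating alike across wells, because density can itself shift the rings. Include a well without BMP4, fix everything at the same time, and use identical staining and imaging settings.

Exclude torn or incomplete discs by a rule set beforehand. Normalize each marker to a nuclear stain, average in radial bins, and apply one definition of ring width at every dose. Repeat on independent platings.

Keep your timing as it is, and add BMP4 once the monolayers are complete.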